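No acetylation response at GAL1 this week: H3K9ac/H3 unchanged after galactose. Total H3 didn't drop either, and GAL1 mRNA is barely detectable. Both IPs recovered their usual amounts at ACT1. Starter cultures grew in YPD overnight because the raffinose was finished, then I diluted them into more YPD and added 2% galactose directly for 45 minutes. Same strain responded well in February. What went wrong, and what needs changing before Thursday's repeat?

Glucose repression is almost certainly the cause. YPD contains 2% glucose, which keeps GAL1 off even when galactose is present. The missing mRNA and unchanged H3 both fit a gene that was never induced, and normal ACT1 recovery says that your ChIP is fine.

For Thursday, borrow or buy raffinose and repeat the February conditions. Grow the starter overnight in YP with 2% raffinose, dilute into the same medium, and allow at least two doublings to reach OD600 0.5–0.8. Take the uninduced sample, then add 2% galactose for 45 minutes. Filter sterilise both sugars, and start early because growth is slower than in YPD.

If you cannot get raffinose, use YP with 3% glycerol and 2% lactate, provided that the strain respires, and allow an extra day for adaptation. Washing YPD cells into galactose is the last resort, since induction then takes hours and needs its own time course, so it would not be comparable with February.

Before committing to the IPs, freeze the fixed pellets and check GAL1 by RT-qPCR on unfixed aliquots from the same cultures. You should see induction of a hundredfold or more. If it is still weak after growth without glucose, make fresh galactose and restreak the strain from the freezer.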